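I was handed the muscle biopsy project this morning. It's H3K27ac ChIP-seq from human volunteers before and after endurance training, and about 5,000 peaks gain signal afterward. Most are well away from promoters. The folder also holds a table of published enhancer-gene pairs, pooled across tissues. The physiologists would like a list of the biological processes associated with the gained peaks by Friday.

I could just join peaks to that table, but every unmatched peak would vanish. The table is far from complete, so I'd lose real signal and with it the advantage of using links.

So I need three rules. Peaks within 5 kb of a start site take the nearest gene. Distal peaks in linked enhancers take the listed targets. Everything else takes the nearest gene too. I won't stretch enhancers to 1 kb for extra matches, as that tends to backfire. Once all 5,000 have genes, I'll run length-adjusted enrichment with Poly-Enrich.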